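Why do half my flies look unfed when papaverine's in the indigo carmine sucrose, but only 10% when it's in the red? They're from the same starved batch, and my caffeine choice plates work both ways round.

My best bet is that many of those flies have fed, but on food that no longer labels them. Papaverine makes indigo carmine less visible over time, so flies that ate only that food can look empty, and those that ate both can look purely red. The chemistry is uncertain, but a problem with this pairing fits with your caffeine plates working both ways round.

Put papaverine in sulforhodamine B (0.5 mg/ml) and plain sucrose in indigo carmine (0.25 mg/ml) on every papaverine plate, alternating only their positions. Measure dye bias separately with red against blue plain sucrose, and keep swapping dyes for caffeine.

To check, make indigo carmine sucrose at your usual concentrations with and without papaverine. Give both the usual heating, standing and assay time without flies, then compare colors. Run the red pair too. You can also spin down tubes made without agarose, where a blue pellet under paler liquid means precipitation. If the blue fades even without papaverine, use fresh dye, add it once the agarose has cooled to about 55°C, and keep it dark.

If you need a swap, try Brilliant Blue FCF at about 0.125 mg/ml, repeating the color test and the dye bias control. Failing that, use red alone and compare intake with and without papaverine by absorbance of fly homogenates.

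If the blue mixture stays fully colored, look at the plain red sucrose on those plates, because that is what flies avoiding papaverine should be eating. Unless the same batch worked on your caffeine plates, remake it in case it is short of sugar or dye. Squashing a few apparently empty flies on white filter paper helps reveal faint meals.

Don't average the two orientations, since plates with papaverine in blue probably exaggerate avoidance and understate feeding. Counting empty flies as blue won't repair them, because some really are unfed and some red flies may have eaten both foods. Use only the plates with papaverine in red, and run more if needed.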